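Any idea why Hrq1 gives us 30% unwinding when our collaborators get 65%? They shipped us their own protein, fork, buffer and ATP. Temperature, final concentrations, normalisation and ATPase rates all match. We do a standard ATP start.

My best bet is order of addition, since preincubating Hrq1 with ATP and starting with DNA can roughly double its plateau, enough to explain your gap. Ask your collaborators exactly what goes into the tube, when, and for how long. I'd consider these causes in order:

1. The preincubation differs. Give Hrq1 five minutes at 37°C with 2 mM ATP and 10 mM magnesium, then add the fork. Compare this with your ATP start, matching preincubation time, temperature and final concentrations, and report the order with each result. ATP breaks up Hrq1 oligomers, but monomers benefit too, so the mechanism is unsettled.
2. Your strands are reannealing. This lowers the yield without affecting ATPase rates. Try a tenfold excess of unlabelled trap strand at the start, and include it in the stop mix if you use gels. Keep it short and out of the preincubation, and run a control without it, since it can sequester Hrq1, which needs to bind repeatedly.
3. You're losing protein during dilution. This can escape an ATPase assay that is set up differently. Dilute just before use in low-binding tubes, with 0.1 mg/ml BSA.

Run these side by side as time courses, since a lower plateau suggests mixing order or reannealing, while a slower climb to the same plateau suggests less active enzyme. If the gap remains, swap raw data and have them film a setup, which can reveal a step nobody thought to write down.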